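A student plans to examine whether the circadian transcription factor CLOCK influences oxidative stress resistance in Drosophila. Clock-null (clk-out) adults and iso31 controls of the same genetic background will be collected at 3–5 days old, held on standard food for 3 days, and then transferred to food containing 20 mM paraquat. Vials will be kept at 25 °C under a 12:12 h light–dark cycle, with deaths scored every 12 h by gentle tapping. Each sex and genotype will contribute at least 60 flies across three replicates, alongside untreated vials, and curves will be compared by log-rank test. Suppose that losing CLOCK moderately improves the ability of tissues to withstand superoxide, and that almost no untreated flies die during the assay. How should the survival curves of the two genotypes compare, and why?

Ingested paraquat cycles between reduced and oxidized forms, generating superoxide until the damage kills the fly. Survival therefore reflects both dose and tissue tolerance. Could the mutants simply eat less? That would also delay death, so intake matters when assigning a mechanism to an observed difference. Here, however, greater tolerance is given, and erasing its benefit would require appreciably greater consumption, which a disrupted feeding rhythm does not itself imply.

Within each sex, the clk-out curve should therefore lie moderately to the right of iso31, with longer median survival, because lethal damage takes longer to accumulate. Both treated curves should fall over several days, while untreated survival stays near 100%.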